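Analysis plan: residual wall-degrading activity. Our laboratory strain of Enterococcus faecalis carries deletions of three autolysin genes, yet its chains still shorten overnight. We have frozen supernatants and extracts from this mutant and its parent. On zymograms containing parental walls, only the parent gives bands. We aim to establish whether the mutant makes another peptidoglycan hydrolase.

We will rerun the samples on autoclaved cells of a poorly cross-linked ΔponA ΔpbpF ΔpbpZ derivative of our own strain. Normal walls probably hold together after limited cutting, hiding weak enzymes, and another strain's walls may be less digestible. Identically prepared parental cells will serve as the control, since evidence for this approach rests on one enzyme. Each substrate will be cast both unstripped and acid-stripped, because removing wall polymers can abolish or boost activity. Any new band will count as a candidate, while blank lanes will be reported as inconclusive.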